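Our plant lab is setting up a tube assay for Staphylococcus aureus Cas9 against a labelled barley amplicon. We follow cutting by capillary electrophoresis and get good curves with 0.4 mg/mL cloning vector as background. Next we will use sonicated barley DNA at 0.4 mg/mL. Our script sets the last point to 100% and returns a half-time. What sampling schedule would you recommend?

Take samples at 10 and 30 seconds and at 1, 3, 10, 30, 60 and 120 minutes, but change the script first. A reaction that quickly stops at a fifth of the target can have the same half-time as one that finishes.

With the Streptococcus pyogenes enzyme, concentrated sheared genomic DNA can produce just such a low plateau, inhibiting far more than the same weight of plasmid. Its PAM-relaxed variants can lose detectable activity altogether. Whether your nuclease and barley DNA behave similarly is uncertain, so test them directly.

Prepare separate vector and barley series at 0, 0.01, 0.05, 0.2 and 0.4 mg/mL. Combine each with amplicon before adding ribonucleoprotein, keeping active enzyme in excess over target. Express product as a fraction of all labelled DNA and fit Y = A(1 − exp(−kt)) with A unconstrained, adding a second phase if it is clearly resolved.

Plot both A and k against dose for each background. Where nothing is cut, state your detection limit and reduce the barley DNA before lengthening the run.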